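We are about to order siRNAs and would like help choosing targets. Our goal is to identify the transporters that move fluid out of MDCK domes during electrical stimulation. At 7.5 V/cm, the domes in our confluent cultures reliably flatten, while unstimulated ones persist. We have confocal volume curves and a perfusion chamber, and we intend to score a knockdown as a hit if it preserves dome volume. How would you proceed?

Delay the order, because the outward transport you want to explain may not exist. The field drives collective migration, or electrotaxis, which probably makes dome rims fail. Your screen could therefore select genes needed for crawling. Establish the transport direction in a stationary sheet first.

1. Titrate LY294002, a PI3K inhibitor, on flat monolayers at 7.5 V/cm until velocity along the field is near zero. Expect to need about 25 µM, while 50 µM can reverse migration. Avoid blebbistatin, which relaxes the wall and alters inflation itself.
2. Take off silicone stencils, since they can soak up the drug. Preincubate for one hour and perfuse at the same concentration.
3. Prepare four groups: field alone, field with inhibitor, sham alone and sham with inhibitor. Record one hour of baseline, four of stimulation and three of recovery.
4. Collect 1 µm confocal slices at least every ten minutes, including the neighboring monolayer. Divide each lumen's volume by its baseline.
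5. Measure velocity around every dome. This is essential because stalling can be patchy. Fix a cutoff from sham motion, blind to volume, and apply it to all groups. Use only domes below it to judge transport, and report the others separately.
6. Compare stalled, stimulated domes with inhibitor-treated shams, and plot volume change against local speed. Expect deflation to become inflation as movement ceases. Continued shrinkage indicates outward transport only once motion and leaks are excluded.
7. Test whether ouabain, bumetanide or a CFTR inhibitor reduces the inflation, as each does in cysts.

If the domes fill, choose targets guided by those blockers and score reduced filling in verified stationary regions. Treat the assay as evidence of direction rather than absolute rate, because it rests on one cell line and one inhibitor that may itself affect transport. Check your hits in gel-embedded cysts, which inflate without the drug.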